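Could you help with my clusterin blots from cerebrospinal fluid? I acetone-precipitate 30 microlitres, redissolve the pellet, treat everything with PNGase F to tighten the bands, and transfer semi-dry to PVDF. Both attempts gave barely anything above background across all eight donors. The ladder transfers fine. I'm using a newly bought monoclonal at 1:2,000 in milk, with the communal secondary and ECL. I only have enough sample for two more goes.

My best bet is that the acetone step is losing your protein. CSF is dilute, and its tiny pellet is easily lost or redissolves poorly. Clusterin is abundant enough to detect in 5 to 10 microlitres directly, so denature, digest and load that without precipitation.

Before using more donor sample, troubleshoot with about 0.1 microlitres of human serum or plasma per lane, pipetted from a dilution:

1. Check detection. Confirm that the secondary matches the monoclonal's species and isotype, and that the primary recognises reduced human clusterin. A spot of primary on membrane should light up with secondary and ECL. Then try the primary at 1:500 overnight at 4 °C.
2. Compare untreated, mock-digested and digested serum. PNGase F converts glycosylated asparagine to aspartate, so even a glycan-independent monoclonal may stop binding if its epitope spans one of clusterin's glycosylation sites. If signal is lost only with enzyme, skip digestion or choose an antibody that binds away from those sites. Loss in the mock too suggests degradation or handling.
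3. Check transfer with Ponceau. Reduced clusterin chains run around 35 to 40 kDa, falling to roughly 25 kDa after digestion, so use methanol-wetted 0.2 micrometre PVDF and avoid prolonged transfer.

Once serum works, compare direct and digested CSF from your most plentiful donor before committing all eight. If serum stays blank despite a working secondary, switch to a polyclonal validated for clusterin blots.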